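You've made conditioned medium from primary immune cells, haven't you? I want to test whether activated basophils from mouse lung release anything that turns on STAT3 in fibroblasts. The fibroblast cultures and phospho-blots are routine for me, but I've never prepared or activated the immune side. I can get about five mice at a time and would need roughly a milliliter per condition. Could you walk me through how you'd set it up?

I haven't done bench work myself, but I'd start with unsorted lung, because five lungs may yield only tens of thousands of basophils.

- Digest minced lungs (1.6 mg/mL collagenase IV, 100 micrograms/mL DNase I, 45 minutes, 37°C), filter, and lyse red cells.
- Plate a million cells per 200 microliters of DMEM with serum, five wells per condition.
- Add anti-FcεRIα (MAR-1, 1 microgram/mL) without priming. Anti-CD200R3 (Ba13) may trigger nothing here.
- Collect at three hours, before background rises and the STAT3 activator LIF fades. Spin twice and freeze aliquots. Stimulus and timing may not transfer between labs, so check both by IL-4 and LIF ELISA.
- Treat starved fibroblasts for 15 to 30 minutes. Include unstimulated and isotype supernatants, cell-free medium with antibody, and oncostatin M as a positive control.

Then confirm the source with sorted lung basophils, conditioning 50 to 100 microliters and reading phospho-STAT3 by immunofluorescence.

As a fallback, grow marrow in 10 ng/mL IL-3 for seven to ten days and sort CD49b-positive, c-Kit-negative cells. Load with 1 microgram/mL IgE overnight, wash, and stimulate a million cells/mL in low-serum medium on plate-bound anti-IgE for six to 24 hours.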